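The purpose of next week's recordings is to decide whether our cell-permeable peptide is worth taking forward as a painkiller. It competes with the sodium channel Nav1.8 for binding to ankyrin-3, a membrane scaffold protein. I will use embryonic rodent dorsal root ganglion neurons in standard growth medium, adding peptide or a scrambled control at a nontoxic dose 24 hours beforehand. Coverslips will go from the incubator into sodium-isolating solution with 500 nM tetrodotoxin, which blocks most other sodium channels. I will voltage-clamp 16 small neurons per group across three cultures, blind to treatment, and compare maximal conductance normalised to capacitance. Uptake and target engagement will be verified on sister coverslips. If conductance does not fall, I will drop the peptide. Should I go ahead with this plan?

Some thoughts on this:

Would these recordings actually measure Nav1.8? Tetrodotoxin at 500 nM leaves Nav1.8 and Nav1.9, with possibly some Nav1.5 in embryonic cells. Their kinetics and voltage dependence differ enough to recognise Nav1.8, and the scrambled group will show whether the cultures express it adequately. Is a day long enough? Displaced channels could be removed over hours, and engagement is being verified, so the timing seems reasonable.

Are sixteen cells enough? If conductance density varies by about 40% between cells, the standard error of the group difference is roughly 14% of the control mean, before allowing for culture effects. That gives a good chance of detecting a fall of around 40%, which is acceptable for a screen seeking a substantial effect.

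But would unchanged conductance mean that the peptide cannot relieve pain? It competes for a scaffold rather than blocking the pore, so it should reduce current only where that interaction limits the number or activity of surface channels. These neurons will be resting in ordinary medium. In inflamed tissue, mediators such as prostaglandin E2 activate kinases that increase Nav1.8 current and promote its delivery to the membrane. Ankyrin binding could matter mainly for retaining those extra channels, while other interactions maintain the resting population. The peptide could then engage its target perfectly, leave baseline conductance untouched and still prevent sensitisation. That would be an attractive painkiller, yet the present rule would discard it. Sister coverslips would not expose the mistake, because binding would look successful either way.

I would not use the experiment as it stands to drop the peptide. I cannot say that its action will depend on sensitisation, but the possibility is substantial enough to test. Record peptide and scrambled groups both at rest and after prostaglandin E2 exposure, confirming that the stimulus raises conductance in the scrambled group. Take the peptide forward if it lowers resting conductance or blunts that rise, and drop it only if it does neither.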